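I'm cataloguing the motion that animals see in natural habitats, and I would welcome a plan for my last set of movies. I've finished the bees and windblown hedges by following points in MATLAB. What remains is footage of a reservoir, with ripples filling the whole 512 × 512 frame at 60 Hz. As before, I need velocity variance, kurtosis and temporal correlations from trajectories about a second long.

Give the reservoir its own Kanade-Lucas-Tomasi settings. A 31 × 31 window, three pyramid levels and a 0.25-pixel bidirectional limit suit bees and leaves. On water, points can skip a long way, apparently onto similar ripples, which exaggerates variance and kurtosis and erodes correlations.

Switch to a 129 × 129 window with just one level. It runs more slowly, but each match then rests on many ripples close to the previous position. Loosen the bidirectional limit to 8 pixels as well, or you may lose most trajectories.

Because ripples are short-lived, place minimum-eigenvalue features mid-interval and follow them 32 frames both ways, repeating over many intervals. Take v(t) = x(t+1) − x(t), and center it on the mean across all trajectories. Individual means would introduce long-lag anticorrelation.

Support for these values is qualitative, so examine overlaid tracks, isolated spikes and retention at widths of 31, 65 and 129. Success on a rigidly shifted texture won't prove accuracy on water. When comparing habitats, mention that the larger window smooths out finer motion.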